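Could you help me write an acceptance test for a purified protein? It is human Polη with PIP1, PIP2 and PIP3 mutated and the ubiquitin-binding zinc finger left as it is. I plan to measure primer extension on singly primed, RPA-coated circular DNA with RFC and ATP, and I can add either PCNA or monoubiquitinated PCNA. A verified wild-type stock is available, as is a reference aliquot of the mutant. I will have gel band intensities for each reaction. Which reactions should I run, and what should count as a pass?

Write the test so that a good mutant is expected to extend less with either clamp than with none. A rule demanding no response to PCNA, or stimulation by the ubiquitinated form, could fail sound protein. The zinc finger gives net stimulation only when at least one PIP box remains.

1. Prepare reactions with 1.3 nM template, 364 nM RPA, 10.4 nM RFC, 50 mM NaCl, 10 mM magnesium chloride, 1 mM ATP and 0.1 mM of each dNTP at pH 7.5.

2. Divide them into three sets, one without clamp, one with PCNA and one with monoubiquitinated PCNA. Use 20 nM trimer for either clamp.

3. Test mutant and wild type side by side in each set at 0.25, 0.5 and 1 nM. Include the reference mutant without clamp, and incubate for 10 minutes at 30°C.

4. Check that the no-clamp products are strong enough for a drop to be visible. Use those lanes to compare the new mutant's basal activity with the reference.

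5. Divide extension in each clamp lane by extension in the no-clamp lane for the same protein at the same concentration.

6. Read wild type first. It should rise with PCNA and rise further with the ubiquitinated clamp. If it is not stimulated, troubleshoot the assay before judging anything else.

7. Read the mutant, expecting both ratios to be below one. If it is flat or stimulated, verify its identity and your conditions before discarding it.

The expectation is a direction, so take any numerical limits from your own replicates of verified preparations. The reason for the drop is unsettled, and the pattern does not prove identity or purity, which need their own checks.

Pass the preparation on this assay when wild type is stimulated and the mutant has normal basal activity that falls with both clamps.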